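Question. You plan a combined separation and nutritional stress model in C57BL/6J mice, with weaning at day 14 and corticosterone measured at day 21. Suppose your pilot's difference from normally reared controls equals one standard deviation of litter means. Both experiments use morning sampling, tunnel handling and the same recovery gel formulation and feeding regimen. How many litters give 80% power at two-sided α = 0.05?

Model answer. Littermates are not independent, but working with litter means already allows for that.

The calculation borrows an effect from animals on a simplified diet. Hidden undernourishment can inflate an apparent treatment effect, which then fails to reappear under better feeding. In this model, low-protein, vitamin-free gel alone lowers weight and raises corticosterone, possibly through malnutrition, whereas moistened chow leaves both near control values. A gel estimate is therefore useless for chow, even when discounted.

That error requires a change of diet, however, and here the feeding is identical. Nor is the rise being credited to separation alone.

The pilot estimate can be used as it stands. Litters per group are approximately 16 × (SD/difference)², and the ratio is one. Plan on about 16 separated and 16 control litters, and compare their litter means.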